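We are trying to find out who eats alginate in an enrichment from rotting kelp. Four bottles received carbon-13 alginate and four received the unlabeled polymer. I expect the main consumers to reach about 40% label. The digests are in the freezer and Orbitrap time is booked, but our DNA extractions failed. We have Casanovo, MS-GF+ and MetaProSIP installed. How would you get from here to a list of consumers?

You can build the database from the spectra, provided you filter it hard before searching. Raw predictions may hold around ten wrong sequences for each right one. Some are same-mass variants that outscore the true peptide and pass decoy control. Removing those matches afterward does not bring back the identifications they displaced.

1. Before measurement, mix each labeled digest equally with unlabeled peptides. De novo sequencing fails at 40% carbon-13, so you need the light forms as references.
2. Run Casanovo on the unlabeled bottles, pool the predictions and retain only scores above 0.99. This sacrifices some correct sequences, but can rescue a greater number from competition.
3. Search the retained sequences in MS-GF+ with cleavage disabled, at a 1% false discovery rate. Measure incorporation in MetaProSIP.
4. Rebuild and search again at other cutoffs, such as 0.95, 0.98 and 0.995. Pick the one with the most labeled peptides that appear in at least two samples and match proteins of plausible marine organisms. Examine reassigned spectra, since counting the survivors of one search shows only losses.
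5. Add tryptic peptides from an absent organism to the database. Estimate the false discovery proportion as E(1 + 1/r)/(T + E), where E and T are the identified foreign and target peptides and r is the database's foreign-to-target ratio. Aim for about 1%. Nearly correct variants escape this test, so also track the share matching no reference.
6. Assign taxa by lowest common ancestor, treating leucine and isoleucine as identical and requiring three replicated peptides per taxon. Run similarity searches on labeled peptides that are unassigned or point to surprising taxa.

Expect roughly as many labeled peptides as a metagenome would give, though not an identical set, and rare consumers may be missed. Experience is limited to defined or enriched communities with Casanovo 3.5, so let step 4 settle your cutoff.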